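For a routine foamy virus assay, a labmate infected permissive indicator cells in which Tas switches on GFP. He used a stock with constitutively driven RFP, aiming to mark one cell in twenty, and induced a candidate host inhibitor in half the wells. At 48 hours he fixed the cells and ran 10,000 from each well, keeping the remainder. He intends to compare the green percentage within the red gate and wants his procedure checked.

The customary approach is to stop every tube at the same count and trust that at least half the infected cells will respond, but that overestimates the useful events about fivefold. Constitutive RFP lights up even when the genome is silent or defective, and only around a tenth of red cells should be expected to turn green by this time. His control file would then hold about 50 double positives, and a strongly inhibited sample might hold almost none.

He should treat these files as a pilot, especially since the one-tenth figure may not carry over between systems. For each condition, he should estimate the red fraction f and green share p, then rerun k/(f × p) cells. Choosing k = 400 gives a relative error, sqrt((1 − p)/k), near 5%. At f = 0.05, that means 80,000 cells if p = 0.1 and 800,000 if p = 0.01.

His comparison suits this marker, provided he also reports RFP titer. Tas-linked RFP would conceal the inactive cells, leaving the percentage high and moving the inhibitor's effect into the titer.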